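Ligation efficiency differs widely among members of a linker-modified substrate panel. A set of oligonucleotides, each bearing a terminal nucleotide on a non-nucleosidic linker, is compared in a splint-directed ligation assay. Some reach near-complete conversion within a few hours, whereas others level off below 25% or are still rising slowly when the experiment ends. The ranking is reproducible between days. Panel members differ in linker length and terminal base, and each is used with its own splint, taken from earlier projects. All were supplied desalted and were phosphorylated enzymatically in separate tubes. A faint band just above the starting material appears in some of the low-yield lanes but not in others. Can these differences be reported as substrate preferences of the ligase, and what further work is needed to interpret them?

Not yet, because linker and terminal base are confounded with splint design, phosphorylation and purity. Reproducibility only shows that the same preparations behave consistently.

- Splint geometry is the leading suspect. Check the inherited fillers, since adenine runs can suppress ligation, probably by stacking and holding the junction beyond the linker's reach. Use matched arms, correct terminal pairing and thymidine fillers bracketing each linker's span, about two bases for hexaethylene glycol.
- Incomplete phosphorylation or truncated material could explain the plateaus. Purify the oligonucleotides and verify them by mass spectrometry, ideally ordering them chemically phosphorylated.
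- The faint band is probably adenylated intermediate, which adds 329 Da and indicates stalled sealing. Try 10 to 33 µM ATP.

Then compare initial rates in triplicate, varying one feature at a time alongside an ordinary nicked control. Differences that persist can be reported as preferences, while the present data are yields under the conditions tested.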